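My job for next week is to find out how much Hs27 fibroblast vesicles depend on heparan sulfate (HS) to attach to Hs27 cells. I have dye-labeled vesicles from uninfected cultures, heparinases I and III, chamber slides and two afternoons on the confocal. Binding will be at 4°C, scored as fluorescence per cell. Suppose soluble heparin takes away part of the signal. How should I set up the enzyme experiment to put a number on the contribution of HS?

My instinct is to make the untreated cells nice and bright and measure how far digestion dims them. That is the wrong preparation for this system. With vesicles from uninfected Hs27 cultures binding Hs27 cells in the cold, removing HS from either partner raises attachment about 2- to 2.5-fold, although the preparations bind heparin and heparin partly blocks them. A soluble competitor can interfere without its surface counterpart being the receptor. If my controls already fill the detector's range, the digested wells could saturate and I would underestimate the change.

Results differ between labs, so I need to check the direction on our own cultures with a design that can read either outcome.

1. I'll pair each digested well with a mock well that gets the same buffer and handling without enzyme.
2. I'll digest for one hour at 37°C with heparinase I at 1.2 milliunits/mL and heparinase III at 0.6 milliunits/mL.
3. I'll immunostain parallel wells to confirm that HS has been lost.
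4. I'll chill the cells, give both groups 5 × 10^10 labeled vesicles/mL for one hour at 4°C, then wash and fix.
5. Before collecting images, I'll preview both groups and choose a gain that keeps the brightest below saturation, with room for a several-fold rise as well as a fall. This step deserves the most care, because I can't recover clipped intensities afterward.
6. I'll hold those settings constant through paired repeats and divide digested by mock fluorescence per cell for each pair.

If binding goes up, I can mention charge repulsion or covered binding sites as possible explanations, though the enzyme treatment might also just make the surface stickier. I don't have to settle that to measure the change. I'll base my conclusion about HS on the digestion ratios, and I won't fix the gain until I have looked at the digested wells.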